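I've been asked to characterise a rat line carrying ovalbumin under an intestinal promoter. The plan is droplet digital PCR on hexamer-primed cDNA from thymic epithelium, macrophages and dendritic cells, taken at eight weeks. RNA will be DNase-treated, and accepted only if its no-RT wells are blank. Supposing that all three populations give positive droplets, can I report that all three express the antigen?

Most people would ask about genomic DNA, but requiring blank no-RT wells covers that. What bothers me is turning a count of everything amplifiable into an amount of message. If other material answers to the same assay, the target gets credit for it. Parasitologists meet this with fresh Eimeria preparations, where plentiful DNA can include almost none from the parasite, the rest probably being host and bacterial.

My hexamers would copy any antisense RNA, and its droplets would look just like those from sense RNA. I might report three expressing populations when there is only one.

So I could claim only that they contain transgene RNA. In mice, RIP-mOVA gives Ova signal across antigen-presenting subsets, dendritic cells among them, possibly from antisense, while RIP-OVAhi confines it to mature medullary epithelium. A promoter evidently can't vouch for a line, and I don't know how these rats behave. I'll reserve RNA for reverse-primer (sense), forward-primer (antisense) and primer-free reactions, with nontransgenic rats as negatives. True expressers should show sense copies above background, which I'll check by in situ hybridization.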